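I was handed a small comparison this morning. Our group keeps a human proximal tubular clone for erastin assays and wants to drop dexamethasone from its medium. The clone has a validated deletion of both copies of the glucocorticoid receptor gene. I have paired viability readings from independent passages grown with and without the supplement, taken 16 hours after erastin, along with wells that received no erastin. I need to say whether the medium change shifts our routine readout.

My first question is whether one harvest is enough. It can mislead when tubular cells respond to dexamethasone, because extra death early can give way to less death later. The working explanation is that the steroid lowers glutathione while also raising ferritin and restricting labile iron. That picture rests on one cell line, and the iron part is correlative, but the late protection needs the glucocorticoid receptor.

This clone has no receptor. The route to that protection is missing, so I have no reason to add a time course or iron measurements in search of it. The existing harvest also matches the readout we actually use.

I will do the ordinary paired analysis. First I will check that the wells without erastin are healthy in both media, and that erastin killing is partial enough for a shift to show. Then I will subtract viability without dexamethasone from viability with it for each passage, and report the mean difference with its confidence interval. If that interval lies within our assay tolerance, I will recommend dropping the supplement.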